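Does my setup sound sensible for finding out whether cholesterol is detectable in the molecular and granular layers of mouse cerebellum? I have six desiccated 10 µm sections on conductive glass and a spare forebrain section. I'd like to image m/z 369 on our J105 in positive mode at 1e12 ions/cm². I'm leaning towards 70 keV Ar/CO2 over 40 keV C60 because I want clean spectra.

Use water clusters for those layers. Ar/CO2 will leave them nearly blank even though they contain cholesterol. It fragments less than 40 keV C60, but also produces less m/z 369. Nor is C60 dependable in grey matter, where results change from one laboratory to another.

Keep your dose and polarity, and select 70 keV CO2-doped water, about 20,000 molecules per cluster. Compare it with Ar/CO2 on adjacent untouched cortical fields of the spare. A gain well outside field-to-field variation confirms that Ar/CO2 under-reads grey matter. Then run all six sections with water.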